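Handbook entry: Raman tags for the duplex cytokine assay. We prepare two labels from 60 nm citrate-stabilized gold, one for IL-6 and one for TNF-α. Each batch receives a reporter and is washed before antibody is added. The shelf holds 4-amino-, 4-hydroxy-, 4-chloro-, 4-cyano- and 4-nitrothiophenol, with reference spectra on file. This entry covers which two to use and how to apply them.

1. Rank the reporters by Hammett σp before comparing spectra: nitro 0.78, cyano 0.66, chloro 0.23, hydroxy −0.37, amino −0.66. Thiols displace the citrate whose charge separates the particles, and electron-withdrawing groups limit that charge loss. Hydroxy and amino cause precipitation despite their polarity.
2. Choose distinguishable bands from the top of the ranking, since separation only helps if the tags stay dispersed. Nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹) qualify.
3. Buffer 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5, and add 2 µL of 2 mM reporter in acetonitrile. Keep these amounts fixed, because dose and pH may shift the failure boundary, near σp −0.2.
4. Vortex, rotate for five minutes, and spin for ten minutes at about 5,500 rpm, depending on the rotor, to remove free thiol. Resuspend in 1 mL of buffer.
5. Confirm a red colour and absorbance near 539 nm matching identically handled uncoated gold. The ranking rests on few compounds, and marginal coatings may fail only after spinning.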